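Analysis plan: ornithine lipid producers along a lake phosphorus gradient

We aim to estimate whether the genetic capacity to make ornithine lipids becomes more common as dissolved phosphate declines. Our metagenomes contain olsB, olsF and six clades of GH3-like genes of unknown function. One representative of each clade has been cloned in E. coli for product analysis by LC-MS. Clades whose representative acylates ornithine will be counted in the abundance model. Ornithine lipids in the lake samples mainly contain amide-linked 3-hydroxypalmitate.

A false negative would remove an entire clade from the model, so activity will be scored first in crude lysates. Intact E. coli can yield no detectable product from an active enzyme. Each lysate will receive ornithine, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed palmitate or, separately, 3-hydroxypalmitate. Palmitate is included because the hydroxy acid can respond far more weakly, although this is known from only one enzyme. Acyl ornithine from either acid will count, provided empty-vector lysate lacks it and omitting ATP, magnesium or fatty acid sharply reduces it.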